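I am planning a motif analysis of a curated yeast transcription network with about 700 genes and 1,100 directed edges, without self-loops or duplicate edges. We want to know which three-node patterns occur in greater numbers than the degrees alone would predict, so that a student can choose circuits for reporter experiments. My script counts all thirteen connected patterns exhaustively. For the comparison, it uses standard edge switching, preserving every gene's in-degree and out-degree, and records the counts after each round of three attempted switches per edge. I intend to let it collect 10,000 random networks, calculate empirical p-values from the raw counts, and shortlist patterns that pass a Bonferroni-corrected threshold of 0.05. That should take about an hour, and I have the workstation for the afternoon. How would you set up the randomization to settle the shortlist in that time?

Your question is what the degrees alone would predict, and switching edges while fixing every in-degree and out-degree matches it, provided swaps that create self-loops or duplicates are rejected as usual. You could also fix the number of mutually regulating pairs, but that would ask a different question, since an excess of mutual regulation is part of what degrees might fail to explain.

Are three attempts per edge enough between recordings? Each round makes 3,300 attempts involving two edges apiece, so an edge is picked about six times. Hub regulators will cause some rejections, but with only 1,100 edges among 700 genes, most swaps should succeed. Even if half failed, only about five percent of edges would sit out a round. Encouraging as that is, it is an average over all edges, and a pattern's count may hinge on a few around the hubs, where rejections concentrate. Could the counts stay correlated while most of the network turns over? I can't calculate that from your description. Experiments with these samplers give some evidence, though not much, that they sometimes do, tending to exaggerate significance so that a verdict based on 10,000 networks fails to repeat. Empirical p-values offer no protection, since they come from the same correlated sample.

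Your afternoon is long enough to test this directly. Launch four copies of the script with different seeds, 10,000 networks each, and retain all the counts. That costs about an hour on four cores, or four hours in sequence. Then compare each pattern's null histogram, mean, standard deviation and p-value across the runs. Where they conflict by more than sampling noise, leave the pattern undecided and repeat the runs overnight with twelve attempts per edge per round, discarding the first hundred rounds.

Today's shortlist should contain only patterns whose null distributions agree and whose p-values fall below 0.05/13, about 0.0038, in every run.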